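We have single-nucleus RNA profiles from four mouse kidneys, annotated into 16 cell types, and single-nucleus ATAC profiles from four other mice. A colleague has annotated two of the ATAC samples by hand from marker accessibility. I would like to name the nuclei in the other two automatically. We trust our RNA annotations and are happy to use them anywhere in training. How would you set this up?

Integrate the counts with unsupervised GLUE, then give each ATAC nucleus the majority label of its 30 nearest RNA neighbors. Keep your annotations out of embedding training. Adding an RNA-label cross-entropy classifier usually fails to improve transfer, and with GLUE you should expect lower accuracy even for types present in both assays. Some methods do benefit, so if you try it, tune its weight on one annotated ATAC mouse and compare against zero weight on the other. Keep it only if mean per-type recall improves by more than it varies between runs.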